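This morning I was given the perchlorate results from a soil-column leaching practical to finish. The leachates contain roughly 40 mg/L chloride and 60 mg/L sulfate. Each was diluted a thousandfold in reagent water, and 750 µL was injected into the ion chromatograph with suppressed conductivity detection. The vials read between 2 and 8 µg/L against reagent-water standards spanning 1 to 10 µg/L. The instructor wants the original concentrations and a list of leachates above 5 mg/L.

My first question with a large injection is what else goes onto the column. When tap-water levels of chloride, sulfate, nitrate and carbonate go in, perchlorate rides on their tail and can read 30–50% low near 1 µg/L against clean standards. The loss increases with volume and at lower concentrations, so a precise result just under a limit may really be over it. Reports from different labs are mixed, and for undiluted water I would check my own system by comparing a low spike in similar water with an equal clean standard.

These leachates, though, were diluted a thousandfold. The vials contain about 0.04 mg/L chloride and 0.06 mg/L sulfate, far too little to create that tail. What reached the column was practically the same water as the standards, so the ordinary calibration applies.

First, I'll confirm that the dilution-water blank shows no perchlorate and that the check standards meet our usual tolerance. Then I'll look over the chromatograms for correct retention times and sensible integration, as I would for any batch.

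Next, I'll fit peak area against concentration and calculate each vial as its area minus the intercept, divided by the slope. All the readings lie inside the calibrated range, so none needs another dilution.

I'll check the dilution records and multiply by 1000. A vial at 2 µg/L corresponds to 2 mg/L in the leachate, and one at 8 µg/L corresponds to 8 mg/L.

Finally, I'll compare each result with 5 mg/L, allowing for normal calibration and pipetting uncertainty. Anything too close to call gets a fresh dilution and a repeat injection. A result below the threshold by more than its uncertainty really can be reported as below it.

I have no reason to use cleanup cartridges, prepare matrix-matched standards or divide by a recovery factor. The instructor can have the concentrations as calculated.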